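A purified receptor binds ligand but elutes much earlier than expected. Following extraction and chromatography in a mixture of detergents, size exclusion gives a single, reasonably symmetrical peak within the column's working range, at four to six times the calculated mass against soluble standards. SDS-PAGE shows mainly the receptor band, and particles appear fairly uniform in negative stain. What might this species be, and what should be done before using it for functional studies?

It could well be a discrete receptor oligomer with bound detergent, but a monomer in a large mixed micelle also fits. Detergent and lipid can easily double or triple apparent mass, so soluble standards can't give you the subunit count. The symmetrical peak and uniform particles argue against random aggregation, although ligand binding might come from only a minority of molecules.

Before functional work, I'd do the following:

1. Measure the protein mass by SEC-MALS with UV and refractive index detection. This needs the refractive index increment of your detergent mixture. Crosslinking followed by SDS-PAGE is a quicker, rougher test.
2. Run saturation binding across the peak. Bmax per mole of protein estimates the active fraction, and the affinity should resemble that in membranes.
3. Exchange a portion into DDM/CHS or LMNG/CHS with ligand present, then repeat the mass and binding measurements. Loss of oligomers with binding retained suggests that the original conditions promoted association. If your mixture is CHAPS with Fos-choline-14, check the proportions first, since excess CHAPS can leave active oligomers. Try extracting in 0.25% Fos-choline-14 with 0.1% CHAPS, then purifying in 0.1% of each. The best balance may differ between receptors, so recheck size and binding.

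If it is monomeric and mostly active, go ahead. If it is oligomeric, don't assume that this is physiological, since extraction can create stable assemblies. For experiments requiring monomers, isolate the dissociated species, reconstitute with about ten nanodiscs per receptor, and confirm occupancy. Otherwise, use it as a characterised oligomer and check that it signals.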